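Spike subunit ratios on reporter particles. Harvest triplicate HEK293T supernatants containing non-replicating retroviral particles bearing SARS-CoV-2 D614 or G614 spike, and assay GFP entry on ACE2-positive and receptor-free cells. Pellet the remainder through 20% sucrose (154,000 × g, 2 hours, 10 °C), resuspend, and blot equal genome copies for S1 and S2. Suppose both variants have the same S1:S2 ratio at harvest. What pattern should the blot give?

If this blot gave a false difference, the step to suspect would be pelleting and resuspension. Entry is assayed before the spin, and genome copies count particles whether or not they retain S1, so neither would reveal subunit loss during preparation. S1 is held noncovalently, and D614 spike is more prone to shedding it, so such loss need not affect both variants equally.

To create a convincing difference, however, preparation would have to remove roughly a quarter or more of the S1 from one variant while sparing the other. Even at 154,000 × g, the centrifugal force on an S1 subunit is roughly a ten-thousandth of a piconewton, far below the forces that separate protein complexes. Pellet compression and resuspension can damage some particles, but pieces that remain in the resuspended sample still reach the gel. Spontaneous shedding continues during the spin, but two hours at 10 °C, without receptor, is a brief addition to the many hours already spent at 37 °C. Spikes that were indistinguishable after that incubation are unlikely to diverge much during this step.

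Taking the harvest ratio to mean particle-bound spike, the blot should show about the same S1:S2 ratio for D614 and G614. The ratio need not be one, because the subunits are detected with different efficiencies. If one variant incorporates more spike per genome, its S1 and S2 bands should be stronger together. GFP entry could still differ, since equal subunit ratios do not imply equal receptor engagement or fusion.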